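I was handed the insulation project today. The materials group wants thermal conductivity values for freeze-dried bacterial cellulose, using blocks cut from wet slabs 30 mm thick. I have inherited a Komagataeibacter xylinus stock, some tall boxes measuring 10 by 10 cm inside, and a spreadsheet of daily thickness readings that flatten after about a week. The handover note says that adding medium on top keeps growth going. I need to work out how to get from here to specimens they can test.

Most people would just add 10 mL daily, a gentle 1 mm. But even that can submerge a floating pellicle and start another, so my conductivity values would partly describe gaps between loose sheets.

I will first fix stainless steel mesh at the starting meniscus, let the pellicle grow into it, and then feed. I want 1 mm openings, since 0.2 mm will not anchor it and 2 mm sacrifices more at harvest. That size is only a qualitative guide, so I will check attachment and slice a slab to confirm bonding before drying anything.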